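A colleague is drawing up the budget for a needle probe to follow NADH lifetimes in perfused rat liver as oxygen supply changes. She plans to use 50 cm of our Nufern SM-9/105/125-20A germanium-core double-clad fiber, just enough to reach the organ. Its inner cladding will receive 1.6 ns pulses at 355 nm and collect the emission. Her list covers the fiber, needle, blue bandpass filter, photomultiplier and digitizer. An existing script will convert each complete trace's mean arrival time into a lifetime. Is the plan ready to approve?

The plan needs more fiber and a change to the script. Under this illumination, the fiber produces a glow of its own, and a bandpass filter cannot reject the part that shares NADH's wavelengths. The glow reaches the detector before the tissue signal, so a complete trace overstates intensity and understates lifetime. If it makes up 5% of the light and leads by 16 ns, the error is 0.8 ns, which is comparable to the lifetimes she wants to measure. NADH brightness changes with oxygen supply, so the error would change too.

The early arrival also lets her remove the glow, and the budget should cover the following work.

1. Build the probe with about 1.6 m of fiber. Light takes about 10 ns per meter to reach the tip and return, so the liver's signal is delayed by 16 ns, against only 5 ns in her design. Other lengths might serve equally well, but this one leaves room for a time gate.

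2. Keep the planned pulse width and inner-cladding launch.

3. Book a session to test the assembled needle at working power. Save raw traces in every channel, first in saline and then on liver in the dimmest condition she expects.

4. Check that the saline trace never saturates the detector and settles to baseline before the liver pulse starts. If they run together, try a longer fiber, and subtract the blank if that fails to part them.

5. Once the pulses are separate, open the gate in the dip between them, retaining the liver pulse's entire rise and tail.

6. Calculate Σ[t × I(t)] / ΣI(t) within the gate, where I(t) is the baseline-corrected signal. Subtract the mean time of the instrument response, including travel through the fiber, to obtain the lifetime.

Approve the budget with the same fiber type, 1.6 m per probe, some spare length, and time for the saline test and gated analysis.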